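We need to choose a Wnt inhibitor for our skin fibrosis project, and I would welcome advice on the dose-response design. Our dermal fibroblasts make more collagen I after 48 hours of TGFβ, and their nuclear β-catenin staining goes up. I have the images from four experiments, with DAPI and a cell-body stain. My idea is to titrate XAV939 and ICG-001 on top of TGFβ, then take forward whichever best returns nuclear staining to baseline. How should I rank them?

First establish that there is a Wnt response to inhibit. TGFβ can enlarge a fibroblast's entire β-catenin pool, nuclear and dephosphorylated "active" protein included, while canonical transcription stays uninduced. Your ranking could then reflect protein abundance alone. Collagen I cannot resolve this, and neither can LEF1 or TCF7, since all can climb without pathway activation.

1. Repeat the TGFβ and vehicle treatments with secondary-only wells, plus APC knockdown and its non-targeting control.
2. Identify nuclei from DAPI and boundaries from the cell-body stain. The area between them is cytoplasm.
3. Extract both mean β-catenin intensities, using the secondary-only cells for compartment backgrounds. Skipping subtraction biases dim cells most, pushing their ratios towards one.
4. Give each cell the score **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**. Doubling the protein everywhere leaves this unchanged.
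5. Take a median per condition in each independent experiment, pair TGFβ with vehicle, and present both intensities too.
6. Confirm that APC knockdown increases the score, and note by how much, because activation also stabilises the cytoplasmic pool. Where spreading differs, see whether a perinuclear ring agrees.
7. Measure AXIN2 or TOP/FOP activity at the same serum concentration throughout.

If TGFβ raises nuclear intensity, the ratio and transcription, go ahead with the titration. Rank the compounds on the transcriptional readout, because ICG-001 acts at transcription and may work without shifting the ratio.

If the cells simply brighten, with a steady or slightly falling ratio and no transcriptional induction, you have no demonstrated Wnt activation to reverse. You could still compare effects on collagen, but a reduction would not prove that TGFβ had activated Wnt.

Either outcome is possible in your cells, as results vary among labs, which makes step 7 essential. The ratio has been examined chiefly in one intestinal line at one time point, has no established threshold, and is unproven for weak, transient or ligand-driven activation.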